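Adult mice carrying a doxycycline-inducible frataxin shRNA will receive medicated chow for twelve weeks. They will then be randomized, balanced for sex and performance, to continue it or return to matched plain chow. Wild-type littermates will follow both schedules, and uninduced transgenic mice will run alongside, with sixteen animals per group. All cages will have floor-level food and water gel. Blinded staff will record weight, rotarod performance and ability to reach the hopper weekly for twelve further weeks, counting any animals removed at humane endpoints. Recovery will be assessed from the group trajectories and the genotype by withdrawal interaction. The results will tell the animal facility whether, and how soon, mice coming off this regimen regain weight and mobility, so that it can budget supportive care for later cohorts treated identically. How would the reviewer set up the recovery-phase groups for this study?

Returning to plain chow changes more than frataxin expression. It ends induction of the shRNA, but also removes doxycycline's own effects on appetite, gut bacteria, mitochondrial translation and inflammation. Some of those changes could hasten weight gain. Others could delay it, since any anti-inflammatory benefit may disappear before frataxin is restored. Mice might therefore stall or worsen briefly before improving.

Would that mislead the facility? It would complicate a claim about how much recovery is due to frataxin alone, because sick and healthy animals need not respond to the drug equally, though results differ between labs on whether doxycycline selectively harms deficient animals. Later cohorts, however, will receive the same regimen and undergo the same withdrawal. Any lag, dip or rebound is part of the care they will need. Adding a taper or another induction method would describe animals the facility does not plan to keep. Meanwhile, wild-type mice on both schedules show the general effect of changing chow, and uninduced transgenics provide a reference for aging and leaky knockdown.

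Loss of the sickest mice could make group averages rise without any animal improving. The design counts humane removals, so the trajectories can be read alongside those losses. Repeated rotarod testing could also mimic recovery through practice, but the mice remaining on doxycycline are tested equally often, and balanced randomization with blinded scoring keeps that comparison fair. Regained weight may itself hinder rotarod performance, which makes the separate record of hopper access useful.

Floor-level food and gel could allow weight to recover while mobility remains poor. Here again, reaching the hopper is measured directly, and it bears most closely on when support can end. Sixteen animals per group and weekly observations should reveal changes large enough to affect a budget, although rare outcomes will be estimated loosely. If recovery is incomplete after twelve weeks, that too is a usable answer.

The speed of recovery remains uncertain, but there is good reason to trust this design to measure it. The recovery-phase groups should be set up exactly as proposed.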